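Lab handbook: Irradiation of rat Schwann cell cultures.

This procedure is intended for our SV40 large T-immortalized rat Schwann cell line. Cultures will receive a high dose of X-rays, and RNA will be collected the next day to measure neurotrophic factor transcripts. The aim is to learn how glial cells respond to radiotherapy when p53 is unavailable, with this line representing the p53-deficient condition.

Only large T supports the label "p53-deficient" here. Mouse fibroblasts carrying it still induce p53 targets after TRF2 deletion, the damage apparently overcoming the inhibition. Irradiated rat cells might respond too.

1. Confirm damage by gamma-H2AX staining at harvest, since failed treatment could mimic a silent pathway.
2. Measure Cdkn1a, Mdm2 and Gdf15 by triplicate quantitative PCR against sham-irradiated cultures, because induction shows only against a baseline.
3. If they stay flat, study p53 responses in primary cells. If they rise together, remove the line from the p53-deficient arm.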